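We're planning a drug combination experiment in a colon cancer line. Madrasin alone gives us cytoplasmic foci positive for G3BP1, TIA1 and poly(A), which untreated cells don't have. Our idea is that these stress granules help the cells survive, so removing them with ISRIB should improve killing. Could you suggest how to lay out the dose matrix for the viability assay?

Those three markers also label puncta that aren't canonical stress granules, and madrasin's resist ISRIB, so your matrix probably wouldn't test your idea. The evidence comes from few cell lines, so check yours first. Alongside arsenite controls, stain for eIF3b, eIF4B and RPS6, and test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h). Expect absent markers and persistent foci. Then compare vehicle and madrasin with and without arsenite (0.25 mM, final 30 min). Splicing inhibitors can suppress canonical granules, which only a challenge reveals, leaving ISRIB little to remove.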